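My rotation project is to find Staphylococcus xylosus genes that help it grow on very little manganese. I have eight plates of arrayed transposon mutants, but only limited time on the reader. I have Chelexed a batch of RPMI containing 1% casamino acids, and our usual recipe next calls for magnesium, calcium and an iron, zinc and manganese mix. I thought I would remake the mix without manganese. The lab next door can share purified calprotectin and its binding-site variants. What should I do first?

Set the mix aside. Its iron could erase hits, since 1 µM can be enough to rescue a mutant sensitive to manganese shortage. This is documented only narrowly, so check it in your strain as you go.

1. Add just 1 mM MgCl₂ and 100 µM CaCl₂. Use this base for overnight precultures, and inoculate assays at 1:100.
2. Try wild type first, ideally beside a known sensitive mutant. If growth is barely measurable, use the least supplement that works while preserving the mutant's defect.
3. To save reader time, screen only the base and the base plus 1 µM manganese.
4. Divide mutant by wild-type optical density, blank-corrected and before the plateau. Pick ratios below one that move toward one with manganese.
5. Regrow those picks in the base with nothing, with 1 µM manganese, iron or zinc individually, and with all three. Rescue by iron does not disqualify a hit.
6. Borrow the calprotectin, because poor growth with three metals missing does not prove manganese specificity. The normal protein should produce the defect, while the variant unable to bind manganese should not.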